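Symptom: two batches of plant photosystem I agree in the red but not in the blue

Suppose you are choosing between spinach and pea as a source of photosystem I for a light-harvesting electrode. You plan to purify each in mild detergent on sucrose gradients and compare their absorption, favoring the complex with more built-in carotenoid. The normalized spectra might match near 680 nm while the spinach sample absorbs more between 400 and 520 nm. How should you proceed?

Most people would first extract the pigments and measure the carotenoid-to-chlorophyll ratio. That counts loosely attached and integral carotenoid together, just as the spectrum does, so agreement between them settles nothing.

In Synechocystis wild-type and Red_a photosystem I trimers, unequal loose carotenoid can outlast ion exchange and two gradients, creating a false pigment difference at 350–520 nm. Another gradient largely removes it with little effect on the red difference. Plant complexes are untested, so regard this as a possible cause and repurification as the first thing to try.

Save the existing spectra. Dilute both samples enough to layer them on fresh sucrose gradients in their usual mild detergent buffer, spin, and collect the photosystem I bands. Rescan under identical conditions. Normalize to the 550–750 nm area, multiply by each complex's chlorophyll count, and overlay spinach minus pea from before and after. The red region should hold steady; a change suggests damage or free chlorophyll.

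Disregard a blue excess that vanishes alone. Favor spinach for its carotenoids only if the excess survives and holds up in pigment analysis and independent preparations.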